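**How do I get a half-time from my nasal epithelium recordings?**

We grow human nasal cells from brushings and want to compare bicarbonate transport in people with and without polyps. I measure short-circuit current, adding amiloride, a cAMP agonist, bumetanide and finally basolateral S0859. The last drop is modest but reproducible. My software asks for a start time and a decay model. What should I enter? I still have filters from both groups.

**Best answer**

Record what S0859 does with CFTR blocked before you choose a start time. On matched filters from each group, add amiloride, CFTRinh-172, your agonist and bumetanide, then S0859, with a vehicle run alongside. Measure the height and length of any upward bump, and see whether the trace comes back to baseline or sinks beneath it.

Bronchial cultures show such a bump, and CaCCinh-A01 inhibits it, so calcium-activated chloride channels are the likely source. That is based on sparse pharmacological evidence, so your nasal cells need their own check. With a drop as modest as yours, even a little extra current makes inhibition seem late and skews the half-time. If S0859 looks just like vehicle, fit normally. Otherwise, continue as follows.

1. Titrate apical CaCCinh-A01 to the minimum concentration and preincubation that eliminate the bump. Verify that the cAMP-stimulated current stays intact, since this compound can also inhibit CFTR. Leave it out unless both conditions hold.

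2. Bring the experimental filters to a flat plateau in amiloride, the blocker if usable, agonist and bumetanide. Add S0859, let the response finish, and apply CFTRinh-172 for your CFTR zero.

3. Choose I(t) = I∞ + A·exp(−t/τ), meaning a final plateau plus a decaying amplitude. Your half-time is τ·ln 2. Start once the bath has mixed if the bump is suppressed, or after its measured duration if it isn't.

4. You can instead subtract the baseline-corrected CFTR-blocked trace, but only when it returns to baseline. Some preparations lose current to S0859 without CFTR, and you would be subtracting actual inhibition. The correction is rough anyway, as CFTR block alters the force driving chloride.

5. Refit from later starts and compare approaches to see whether τ holds. When an unsuppressed bump spans most of the drop, give only plateau inhibition.

These steps aren't validated for kinetics, and the half-time includes drug access, so label it apparent.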